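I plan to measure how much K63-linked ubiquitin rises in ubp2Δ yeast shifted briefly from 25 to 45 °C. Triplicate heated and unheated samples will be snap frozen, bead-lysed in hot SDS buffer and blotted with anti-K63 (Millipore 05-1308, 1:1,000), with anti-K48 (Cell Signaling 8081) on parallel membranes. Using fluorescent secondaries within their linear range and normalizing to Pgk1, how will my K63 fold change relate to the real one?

A linkage-specific antibody recognizes the junction between two ubiquitins, so signal summed over the smear roughly tracks the number of K63 linkages on the membrane. Snap freezing and hot SDS stop deubiquitinases and ligases quickly, and SDS also extracts heat-aggregated conjugates that a native lysis would lose to the pellet. Pgk1 is abundant and long-lived, so its total amount should barely move during a brief shift.

The thing to weigh is cross-reaction with K48 chains, which also rise with heat. To distort the ratio, they would have to supply a substantial share of the K63 signal. That is unlikely here, because this antibody, clone Apu3, strongly prefers K63 linkages, and ubp2Δ cells already accumulate K63 chains. The antibody's absolute efficiency is shared by heated and unheated lanes and largely cancels in the ratio.

Your measured fold change should therefore be a fair estimate of the real one, within ordinary blotting error. Run heated and unheated samples on the same membrane, integrate the same molecular weight range through to the top of each lane, subtract background and divide by Pgk1. Then report the heated-to-unheated ratio with its spread across the three replicates. It describes the change in total K63 linkages, whether from more chains or longer ones. Treat the K48 blot the same way, comparing fold changes between antibodies, since their raw intensities are on different scales.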